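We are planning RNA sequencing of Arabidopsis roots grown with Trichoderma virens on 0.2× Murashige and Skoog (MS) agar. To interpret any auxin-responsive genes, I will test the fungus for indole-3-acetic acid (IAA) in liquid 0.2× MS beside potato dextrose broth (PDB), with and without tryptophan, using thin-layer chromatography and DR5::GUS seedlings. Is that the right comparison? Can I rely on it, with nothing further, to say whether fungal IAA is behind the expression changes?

Yes, it is the right comparison, and it will show whether detection depends on the medium. That dependence is established in T. virens: a strain can be positive in PDB with tryptophan, negative in MS with tryptophan, and still stimulate lateral roots on MS agar. To rule IAA in or out on your plates, however, you must also measure it there. Flasks contain no roots, and neither of your assays proves chemical identity.

Proceed in this order.

1. Shake 10⁶ spores/mL at 25°C for 48 h in PDB and in 0.2× MS (0.6% sucrose, pH 7.0, or your own plate formulation). Split the mycelium into fresh medium with or without 10 mM L-tryptophan and continue for 48 h.
2. Adjust 30 mL of each filtrate to pH 3 and extract with 15 mL of ethyl acetate, protected from light. Treat IAA-spiked MS identically, and accept negatives only if that IAA comes through.
3. Dry the organic phases, take each up in 50 µL of ethyl acetate and load 5 µL on silica next to standards. Develop in hexane, ethyl acetate, isopropanol and acetic acid at 40:20:5:1.
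4. Apply van Urk and Salkowski reagents at 1:3, then heat to 90°C for 7 min. Assess colour and tryptophan dependence along with migration. This species can give a wrongly coloured spot level with IAA in unfed MS, probably a different compound.
5. Incubate reporter seedlings for 24 h in 100 µL of MS broth with 10 µL of extract, including solvent and IAA controls.

If MS gives a convincing spot and activity, IAA stays a candidate, although feeding tryptophan shows only what the fungus can make. If only PDB does, leave that result out of your explanation of the transcriptome. In both cases, grow extra co-culture and uninoculated plates now, and harvest them for IAA mass spectrometry on the day you collect RNA.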